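One amino acid substitution leaves the RNA-remodelling enzyme DDX43 clamped to RNA and barely able to split ATP. That ought to trap its protein partners too. Instead, the mutant can capture a partner less well than the normal enzyme does, possibly because its shape has changed.

Enzymes that join isoleucine to transfer RNA offer a second case. A mutation chosen to eliminate proofreading can also slow the joining reaction, for unknown reasons, and the slowness may be misread as a preference between amino acids. The two cases share a pattern: achieving the intended defect doesn't guarantee that everything else still works.

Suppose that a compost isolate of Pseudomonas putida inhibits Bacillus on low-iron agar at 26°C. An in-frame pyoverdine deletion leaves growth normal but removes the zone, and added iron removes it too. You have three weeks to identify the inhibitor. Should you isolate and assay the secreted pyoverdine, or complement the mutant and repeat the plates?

Begin by matching the parts.

| Alteration | Intended loss | Possible extra loss |
|---|---|---|
| DDX43 substitution | ATP splitting | Partner binding |
| Proofreading mutation | Error correction | Joining speed |
| Pyoverdine deletion | Pyoverdine | Another inhibitor |

If the last row holds, the mutant exaggerates pyoverdine's contribution. Complementation would restore both products and iron would suppress both, so neither distinguishes them. Unlike two activities of one enzyme, though, two secreted compounds can be put in separate tubes.

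Choose isolation. Knocking out pyoverdine synthesis can also remove a different antimicrobial activity, so your data show only dependence on the pathway. The precedent is a single strain with no proven mechanism, and yours needs its own test.

- Purify pyoverdine on C18 and check by HPLC for accompanying metabolites.
- Assay doses bracketing the producer's level on the original agar and indicator, with solvent and iron-saturated controls.
- Compare production with activity across several low-iron media.

If realistic doses inhibit weakly, or pyoverdine is plentiful where activity is absent, report the inhibitor as unidentified.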